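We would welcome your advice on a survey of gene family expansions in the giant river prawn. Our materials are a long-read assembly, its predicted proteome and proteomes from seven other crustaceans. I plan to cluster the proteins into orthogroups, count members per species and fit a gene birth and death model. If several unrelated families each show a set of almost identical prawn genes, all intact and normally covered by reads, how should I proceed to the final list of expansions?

Hold those counts back from the model until you have seen what DNA the genes sit in. In whiteleg shrimp, a nimavirus of some 280 kb is integrated in multiple near-identical copies, and its host-like genes appear to inflate two unrelated families, the innexins and the hyperglycemic hormones. The frequency of this in other species isn't established, so treat it as something to check in your prawn.

Your present evidence cannot decide it. The shrimp virus's genes have open reading frames, conserved domains and even predicted introns, and separately assembled insertions can each have normal depth.

1. Align the contigs carrying the near-identical genes against one another, across families as well as within them. Spend most of your effort finding the full shared block. It may run for hundreds of kilobases, and the immediate flanks can look entirely host-like.
2. Search that block with proteins and profiles. Some core viral proteins are barely recognisable from their distant counterparts.
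3. Score a copy as virus-borne when it lies among several genes of a large DNA virus, for instance DNA polymerase, capsid and envelope genes. Score copies in distinct, ordinary prawn sequence as host genes, and leave those on overly short contigs open.
4. If a block is viral, the first thing I would try is rebuilding the complete unit. Collect genomic BLASTN matches, make a consensus and extend it until you reach both ends.
5. Estimate its representation in the assembly as summed matched length divided by consensus length. Counting matches above 95% nucleotide identity works for the recent whiteleg shrimp insertions, though that figure is no general dividing line between virus and host.
6. Set the estimate beside each family's gene count. Unevenly represented parts of a virus can make them disagree, so let location decide each gene.

Publish viral and open cases in their own columns, and fit the birth and death model to the host counts.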